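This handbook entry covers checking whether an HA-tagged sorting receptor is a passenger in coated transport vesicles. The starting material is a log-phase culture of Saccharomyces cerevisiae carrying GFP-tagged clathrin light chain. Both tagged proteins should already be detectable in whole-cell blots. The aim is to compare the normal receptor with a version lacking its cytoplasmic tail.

1. Use the conventional high-speed fraction. Prioritizing a 30,000 × g pellet matters in infected leaves, probably because plant clathrin lingers on larger compartments. Yeast vesicles uncoat rapidly, so that reasoning does not apply here.
2. Lyse cold without detergent and clear debris and large membranes, leaving small vesicles suspended.
3. Spin at 100,000 × g to collect them, then capture the resuspended material on anti-GFP beads to remove unrelated membranes.
4. Compare receptor per captured clathrin between strains, because bead recovery varies.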